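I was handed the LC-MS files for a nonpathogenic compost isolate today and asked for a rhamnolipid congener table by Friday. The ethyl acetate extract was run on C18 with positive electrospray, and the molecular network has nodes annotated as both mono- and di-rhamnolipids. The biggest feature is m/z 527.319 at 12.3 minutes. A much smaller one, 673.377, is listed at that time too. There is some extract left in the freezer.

My first instinct is to call 527 a fragment of 673, but that could delete the isolate's main product. The source can apparently put rhamnose on as well as take it off. An ion made that way would have the right formula and could join the network, so those annotations settle nothing.

What I need is chromatography. I will overlay every pair with matching chains and a gap of 146.0579 Da. A di-rhamnolipid with its own peak, normally earlier, earns a row. Where it only shadows a dominant mono-rhamnolipid in apex and shape, I will provisionally enter the mono form alone. Otherwise I might double the table.

Intensity cannot prove the direction, and the case for sugar addition rests on little evidence. I will therefore run both standards for retention and see whether the pure mono standard, at my sample's concentration, yields 673. Failing that, I can purify the peak and look for one anomeric HSQC correlation or two.

Then I will assign chains from MS/MS, mark unconfirmed congeners as putative, and list the shadows as probable source artifacts. I will not claim that the isolate cannot make di-rhamnolipids.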